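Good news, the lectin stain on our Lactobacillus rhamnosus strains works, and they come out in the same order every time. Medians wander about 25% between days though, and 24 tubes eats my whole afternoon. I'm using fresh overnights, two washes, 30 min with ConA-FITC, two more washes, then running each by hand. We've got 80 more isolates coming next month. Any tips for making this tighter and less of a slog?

Move to 96-well plates and normalize to a reference strain on every plate. With a stable ranking, your assay is working, and 25% drift in raw medians between days is unremarkable.

1. Grow cultures in deep-well plates from arrayed glycerol stocks, keeping the MRS batch, inoculum and incubation time constant. Overnights of different ages are an easy source of variation.
2. Dilute to a common OD and load about five million cells per V-bottom well, so the ratio of lectin to cells stays steady.
3. Wash with a multichannel, using 200 µL per well and spins of about 3,000 g for 5 minutes. Aspirate carefully, because ropy isolates make loose pellets.
4. Buy enough of one ConA-FITC lot for the whole screen and make one master mix per day. Use a near-saturating concentration that doesn't agglutinate the cells, in Tris or HEPES saline with about 1 mM calcium and 0.1 mM manganese to support binding. Keep your 30 minutes.
5. Put bright, middling and dim strains on each plate. Subtract unstained medians, divide by the middling strain, and use the other two to track reproducibility. A control with 200 mM methyl alpha-mannoside checks that binding is sugar specific.
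6. Save the cytometer settings, run beads each session and stop at 10,000 bacterial events. If the beads drift with the samples, look at the instrument. Otherwise, look at growth and staining.

Borrow a cytometer with a plate loader if you can, and enable mixing between wells. Failing that, a fluorescence plate reader can rank washed cells by fluorescence per OD in minutes, leaving flow for the interesting isolates. It hides mixed populations but is less affected by chain length. Fixing stained cells in 1% formaldehyde also lets you acquire the next morning, provided a paired test shows the signal holds.

Before the isolates arrive, run your current strains once in both tubes and plates. Then all 80 fit on one plate with controls, plus a matching unstained plate, and three runs give you biological triplicates.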